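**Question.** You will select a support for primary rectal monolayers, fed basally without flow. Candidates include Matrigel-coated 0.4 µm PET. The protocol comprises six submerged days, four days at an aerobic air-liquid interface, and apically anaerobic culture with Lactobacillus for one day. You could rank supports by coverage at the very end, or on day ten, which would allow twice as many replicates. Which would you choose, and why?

**Model answer.** The cheaper comparison leaves out a stress that the real experiment imposes. Whatever is needed only to cope with that stress will appear dispensable, however many replicates are run. Thus splicing inhibitors prevent cells from forming stress granules, but the loss goes unseen in unstressed cultures, which have hardly any granules anyway.

Here the omitted stress is apical anoxia with bacteria. Day-ten scoring would overrate the standard membrane, which carries healthy aerobic sheets but can lose most of its cells during anaerobic coculture. The later damage might then be attributed to Lactobacillus alone.

I would therefore rank at the end, imaging entire membranes because dead-cell staining misses detached cells. I would include, and expect to choose, 8 µm PET with a roughly 5 µm collagen I film. Large pores without the film prevent confluence; both facts are empirical, and the mechanism is unsettled. To make it, activate the PET with plasma, aminosilane and glutaraldehyde, gel neutralised 1 mg/mL collagen on top, and dry at 40 °C for at least five hours. Rinse, then coat with 1% Matrigel before seeding.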